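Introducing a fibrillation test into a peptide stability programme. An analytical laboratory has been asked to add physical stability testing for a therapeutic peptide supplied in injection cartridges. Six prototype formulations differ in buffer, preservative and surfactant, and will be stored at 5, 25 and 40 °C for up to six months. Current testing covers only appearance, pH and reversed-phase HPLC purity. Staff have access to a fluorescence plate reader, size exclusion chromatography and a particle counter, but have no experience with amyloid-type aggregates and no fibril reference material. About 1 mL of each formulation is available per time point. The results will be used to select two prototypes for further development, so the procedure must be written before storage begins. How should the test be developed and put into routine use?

Use thioflavin T (ThT) in two ways: a direct reading to detect existing fibrils, and an agitated assay to rank resistance to fibrillation. Allow about four weeks for development before storage.

First make a positive control by shaking the peptide at 37 to 40 °C for several days, trying a pH nearer its isoelectric point if necessary. Have an outside laboratory confirm fibrils by electron microscopy, then freeze aliquots. Spike these into all six formulations to establish detection limits, and run matching placebos, because surfactants and preservatives affect fluorescence.

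Start with 20 µM ThT, excitation at 440 nm and emission at 485 nm, using triplicate 100 µL samples in sealed black plates. The first reading is the direct test. Continue at 37 °C with shaking for 72 hours, adjusting conditions during development until lag times are reproducible across days and analysts.

Some additives can leave ThT low despite abundant fibrils, possibly by coating them as they grow, which spiking may miss. Your surfactants may not do this, so check each formulation during development: pellet the shaken samples and measure soluble peptide by HPLC. If peptide is lost while ThT stays low, request microscopy and rank by soluble peptide instead.

Test actual cartridges at 0, 1, 3 and 6 months. Allocate 300 µL to ThT, 100 µL to size exclusion and existing HPLC, and the remainder to pH and small-volume particle counting. Resuspend gently without filtering, and report monomer recovery, since fibrils rarely elute.

Fix the controls, positivity threshold and ranking rules in the procedure. Select primarily on absence of fibrils, particles and monomer loss at 5 and 25 °C, alongside chemical purity, with lag times and 40 °C results as tie-breakers.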